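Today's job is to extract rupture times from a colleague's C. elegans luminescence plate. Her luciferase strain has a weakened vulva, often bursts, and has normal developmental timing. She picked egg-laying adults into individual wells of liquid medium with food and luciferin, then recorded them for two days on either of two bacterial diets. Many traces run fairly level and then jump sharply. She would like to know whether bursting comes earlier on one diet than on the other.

Can I take a jump as a burst here? The case where that goes wrong is a rise appearing in place of a molting dip. A worm that fails to shed its pharyngeal cuticle can brighten with its vulva intact, and it need not die straight away. Sorting that out means examining the heads of animals recovered from the wells.

But failed shedding requires a molt. These worms were already laying eggs when they went in, and the strain has no timing defect that would make adults molt again. Their last cuticle was shed before recording began. Bursting is known to raise the signal and this strain is prone to it, so I'll use the usual reading, with no extra run to inspect heads.

1. I'll check the plate map and drop wells that were empty, held two worms, or were noted as damaged during loading.

2. I'll define a jump relative to each animal's own preceding baseline, requiring it to last beyond a single reading. I'll fix that rule with the diet labels hidden.

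3. I'll look over the calls on the raw traces and take each jump's onset as the estimated rupture time, measured from loading. I also need to confirm that both groups were loaded at the same age.

4. Animals that reach the end without a jump will be censored at the last reading. Any whose signal fades away without one will be listed separately and censored when the signal is lost.

5. I'll draw Kaplan-Meier curves of time to rupture and compare the diets with a log-rank test, giving the numbers of animals and events for each.

My note to her will state the culture conditions, explain that rupture was timed from luminescence, and suggest repeating any diet difference on an independent plate.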